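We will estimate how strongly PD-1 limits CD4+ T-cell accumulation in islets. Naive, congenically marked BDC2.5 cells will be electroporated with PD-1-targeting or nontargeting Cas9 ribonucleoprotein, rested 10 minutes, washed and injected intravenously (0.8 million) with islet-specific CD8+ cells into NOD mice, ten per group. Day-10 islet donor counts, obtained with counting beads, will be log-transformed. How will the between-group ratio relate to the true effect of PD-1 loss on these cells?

The targeted inoculum will be a mixture of knockout cells and cells that retain PD-1, so the main question is how much the latter dilute the effect. If a fraction f loses PD-1 and accumulates R times as well, the observed ratio is approximately fR + (1 − f). A good guide delivered as ribonucleoprotein typically disrupts roughly 80–90% of naive mouse T cells, so a true fivefold effect would read as about 4.2–4.6-fold. Halving the ratio would require editing below about 40%. Escaped cells are also unlikely to take over, because they retain an inhibitory receptor whose ligand is present in inflamed islets. Selection should favour the knockouts.

The ten-minute rest might seem too short, but editing continues inside the cells after washing and injection. Naive cells have little PD-1 protein to lose, and cutting should be largely complete during the day or two needed for homing and priming. Electroporation injury is shared by both groups, and the extra cost of cutting one locus is probably small.

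The ratio of geometric means, obtained by back-transforming the difference in log counts, should therefore be a reasonable, slightly conservative estimate of the effect of PD-1 loss on day-10 islet accumulation in this co-transfer setting. With an efficient guide, the shortfall should be roughly 10–20%. Staining PD-1 on an aliquot activated in culture would supply f and allow an approximate correction.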